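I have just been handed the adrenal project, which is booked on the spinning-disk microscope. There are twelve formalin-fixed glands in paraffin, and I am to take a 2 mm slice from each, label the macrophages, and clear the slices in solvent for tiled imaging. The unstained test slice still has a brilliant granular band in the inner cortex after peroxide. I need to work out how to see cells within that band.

My slide habit is to finish with copper, but in cleared slices that would dim the macrophage label too. I will therefore put it between bleaching and antibodies, using 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours under foil. PBS washes follow, two lasting an hour and one overnight. The quenching should persist for weeks. Since it has worked unevenly elsewhere, I will first image slices with and without pretreatment identically, alongside no-primary controls, checking that pigment fades and background-subtracted labeling holds throughout.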